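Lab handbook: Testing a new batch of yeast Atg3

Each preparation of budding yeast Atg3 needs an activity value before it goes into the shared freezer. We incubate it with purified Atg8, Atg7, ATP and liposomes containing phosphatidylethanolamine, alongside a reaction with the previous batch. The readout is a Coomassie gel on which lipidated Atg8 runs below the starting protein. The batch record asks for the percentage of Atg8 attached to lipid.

The usual first choice is to boil the mixture and measure the lower band. However, Atg7 and ATP alone make soluble AMPylated Atg8. If that runs with the product, dead Atg3 could pass inspection. Such overlap is known for LC3B, so check whether it affects yeast Atg8.

1. Preclear the proteins to remove aggregates.
2. Include a reaction without Atg3, which preserves AMPylation but prevents conjugation. Also omit ATP and liposomes separately. Omitting ATP removes both modified forms, so it cannot distinguish them.
3. Before adding detergent, spin at about 180,000 × g for 30 minutes and promptly remove all supernatant. This essential step separates lipidated protein from the intermediate. Confirm sedimentation with fluorescent lipid, since unpelleted membranes lower the result.
4. Bring both fractions to equal volumes and load equally, so that their unsaturated, background-subtracted bands are comparable.
5. Record 100 × lower pellet band / all Atg8 bands in both fractions. Check the control pellets, because protein can stick to tubes.

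A lower supernatant band that needs ATP but persists without Atg3 warns that unfractionated samples overstate activity.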